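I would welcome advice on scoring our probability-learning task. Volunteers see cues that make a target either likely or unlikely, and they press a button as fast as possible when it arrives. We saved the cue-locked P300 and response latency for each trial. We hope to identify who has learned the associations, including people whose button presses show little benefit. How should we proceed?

The standard score subtracts unlikely-cue from likely-cue averages, but it may miss exactly those people, because the enhancement seems to depend on acting on the cue.

Start by recomputing it from each volunteer's trials paired on latency, allowing 5, 10 and then 15 ms. Next, keep only likely cues and contrast amplitudes in the fastest and slowest thirds. An effect that disappears with pairing yet emerges with speed indicates cue use, so you would need a forced-choice test to identify learners. Not every lab finds this, so run both checks yourself.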